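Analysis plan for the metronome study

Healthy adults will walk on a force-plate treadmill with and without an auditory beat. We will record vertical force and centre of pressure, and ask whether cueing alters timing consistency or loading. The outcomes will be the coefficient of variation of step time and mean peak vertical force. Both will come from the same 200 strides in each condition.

Signal-specific windows become a concern when slopes are fitted to log divergence curves, whose rapid rises last different times for force and centre of pressure. Our outcomes are calculated directly from steps, with no divergence curve to fit. The shared segment is therefore appropriate and ensures that timing and loading describe the same walking. We will divide the standard deviation of step time by its mean, average the per-step force peaks, and compare conditions within participants, using the same 200 strides for both outcomes.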